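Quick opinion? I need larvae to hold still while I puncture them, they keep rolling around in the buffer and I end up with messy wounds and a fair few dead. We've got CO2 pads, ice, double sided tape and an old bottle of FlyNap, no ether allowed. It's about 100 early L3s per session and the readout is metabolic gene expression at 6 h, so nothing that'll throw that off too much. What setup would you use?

I'd use ice and swap the buffer for mineral oil. Early L3s punctured in buffer often expel gut and fat body, and oil helps keep them in. Brief cold should have little effect by 6 h.

- Put 50 µl of oil on about eight stacked parafilm sheets on ice, ideally on a metal block.
- Rinse and blot ten larvae at a time, then chill them in the oil for two or three minutes until still.
- Steady each with a brush and prick under oil, laterally in abdominal segment 7 or 8, at a shallow angle, tip only. Don't squeeze, or tissue will come out.
- Leave them in oil on ice for ten minutes, then return them to food promptly, since fasting will shift your genes.
- Oil and chill the controls identically, alternate treatments between batches, and time each batch's harvest separately.

If they still roll, cradle them in grooves in cold 2 to 3% agar, or lay blotted larvae on double sided tape, then cover with oil. Check that a drop of water still releases them, since pulling tears the cuticle. I'd skip CO2, which causes acidosis and hypoxia, and FlyNap, which lingers and is hard to dose.

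On the first run, count next-day survivors, since the gain from oil is uncertain, and compare chilled and unchilled unwounded larvae at 6 h. If your genes shift, try tape and oil at room temperature.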